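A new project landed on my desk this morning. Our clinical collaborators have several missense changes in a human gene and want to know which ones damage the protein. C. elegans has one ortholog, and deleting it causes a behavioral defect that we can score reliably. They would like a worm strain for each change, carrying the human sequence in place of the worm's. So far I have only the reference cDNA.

Everything depends on getting the reference to rescue, so the construct deserves the most thought. Keeping both native flanks feels faithful. However, a cDNA between the ortholog's promoter and 3′ UTR can be transcribed in full and leave the animal looking null, and I might wrongly decide that function isn't conserved.

Unless regulation by that UTR is essential here, I'll adopt the daf-18 design for PTEN wholesale. That means the endogenous promoter driving GFP::T2A and the human reading frame, ending in the unc-54 3′ UTR, with the selection cassette still sitting downstream. It has only one gene behind it and no established mechanism, which is a reason to avoid trimming parts off.

My own check will be a same-day assay of reference, wild type and a matched null, looking for a gap clearly larger than plate noise. If that fails, I'll try an overexpression array in the relevant tissue before blaming the protein, whatever RT-PCR says. The patient alleles and a known inactive control can wait until I have a working layout to put them in.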